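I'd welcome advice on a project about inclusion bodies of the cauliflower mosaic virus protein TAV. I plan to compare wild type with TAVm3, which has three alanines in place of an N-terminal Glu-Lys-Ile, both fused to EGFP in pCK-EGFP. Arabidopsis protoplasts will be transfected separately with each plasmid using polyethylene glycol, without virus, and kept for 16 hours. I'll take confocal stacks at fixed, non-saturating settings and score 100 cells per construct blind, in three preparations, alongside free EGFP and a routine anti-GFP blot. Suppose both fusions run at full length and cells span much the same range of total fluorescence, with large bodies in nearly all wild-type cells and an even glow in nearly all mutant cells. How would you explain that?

If the obvious interpretation turned out to be wrong, my first suspect would be concentration. Assembly can have a threshold, and a blot averaged over the whole preparation cannot show how much protein each cell contains. However, the mutant would have to sit below that threshold in nearly every cell while the wild type sat above it. Your cells span much the same range of total fluorescence at non-saturating settings, so dim wild-type cells have bodies while bright mutant cells lack them. Any undercounting of fluorescence in dense bodies is unlikely to bridge that whole range. Lower expression therefore doesn't explain the result.

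An even glow could also come from EGFP cleaved off the mutant. Most of the signal would have to be free EGFP, though, and your blot shows full-length fusions, so that fails too.

What your controls cannot see is the state of the protein below the resolution of the microscope, roughly 250 nm. Dimers, oligomers and many tiny clusters would all look diffuse, as could a protein with a locally disturbed fold. These are quite plausible, but they concern how the mutation acts and leave the loss of large bodies intact.

I would conclude that replacing Glu-Lys-Ile with alanines impairs TAV's ability to assemble into large inclusion bodies, so that the mutant remains dispersed at levels where the wild type condenses. Since no virus is present, the wild-type fusion needs no other viral component to do this. The likeliest explanation is that the motif supports TAV–TAV contacts, directly or by maintaining the N-terminal structure, although a host partner could be involved. You can report that the motif is required for large-body formation by EGFP-TAV in these protoplasts at 16 hours, without claiming that all self-association is lost.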